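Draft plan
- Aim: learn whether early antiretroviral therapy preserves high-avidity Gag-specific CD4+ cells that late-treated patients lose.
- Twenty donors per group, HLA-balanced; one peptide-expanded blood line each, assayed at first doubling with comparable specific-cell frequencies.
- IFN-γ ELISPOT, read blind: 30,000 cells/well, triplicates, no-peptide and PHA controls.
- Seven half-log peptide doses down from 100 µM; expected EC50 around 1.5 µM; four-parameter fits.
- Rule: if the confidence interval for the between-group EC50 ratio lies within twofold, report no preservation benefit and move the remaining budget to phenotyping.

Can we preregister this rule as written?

Seven half-log doses from 100 µM end at 0.1 µM. That brackets an EC50 of 1.5 µM nicely, but the cells you care about are those that respond to much less peptide than the bulk does.

Suppose early-treated donors keep a fifth of their specific cells with an EC50 near 0.01 µM, late-treated donors have lost them, and the rest sit at 1.5 µM in both groups. That fifth would be almost fully activated at every dose you test. It would raise the bottom of the curve, the four-parameter fit would absorb it into the lower plateau, and both groups would return about 1.5 µM. You could get a tight interval within twofold when exactly the preservation you are seeking is present. Even with a longer titration, a single midpoint would respond only weakly to such a minority.

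HLA balance limits differences in presentation, comparable specific-cell frequencies limit differences in spot crowding, and blind reading removes scoring bias. None of them makes the EC50 sensitive to that subset. The no-peptide wells could reveal the raised plateau, but your rule never asks about it.

The groups may also respond differently to expansion. A peptide dose that grows ordinary cells well can overstimulate and kill highly sensitive ones, removing more from whichever group began with more. Harvesting at first doubling limits that risk, but similar final frequencies do not show that the same cells survived.

I would not preregister the rule as written. Extend the titration to about 0.1 nM and base the decision on the background-subtracted fraction of the maximal response at a prespecified low dose, with its own equivalence margin. Before registering, also expand split samples from a few donors per group at your usual peptide dose and a much lower one. If the lower dose recovers sensitive cells that the usual one loses, use it for the study; otherwise keep your current expansion. Move the budget to phenotyping only if the groups prove equivalent on that high-avidity fraction.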